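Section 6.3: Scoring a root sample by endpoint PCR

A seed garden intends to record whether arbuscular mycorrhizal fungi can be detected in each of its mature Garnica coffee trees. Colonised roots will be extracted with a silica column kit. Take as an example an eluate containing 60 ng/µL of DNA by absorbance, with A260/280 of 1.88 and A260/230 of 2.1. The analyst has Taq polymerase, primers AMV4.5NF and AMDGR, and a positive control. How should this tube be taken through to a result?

Begin by reading the ratios. They need special handling when they are low enough to tempt the analyst to discard the sample. Mature, colonised Garnica roots extracted with the Zymo Quick-DNA Fecal/Soil kit, for instance, give the expected band with A260/280 near 1.1 and A260/230 near 0.3, so rejecting such extracts wastes usable DNA. The present eluate reads 1.88 and 2.1, both typical of clean DNA. The question of rejection does not arise, and the sample goes straight into the ordinary assay.

1. Dilute the eluate to 20 ng/µL. The volume of stock required is the desired concentration multiplied by the final volume, divided by the stock concentration. For 30 µL, this is 20 × 30 / 60, or 10 µL of eluate, made up with 20 µL of nuclease-free water.

2. Prepare a Taq master mix with the usual buffer, magnesium and nucleotides, so that each 25 µL reaction will contain 1 µM AMV4.5NF and 1 µM AMDGR. Dispense 23 µL per tube.

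3. Add 2 µL of diluted DNA to the sample tube, which supplies 40 ng. Put 2 µL of positive control in a second tube and 2 µL of water in a third.

4. After the initial denaturation recommended for the enzyme, run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

5. Separate the products on an agarose gel beside a 100 bp ladder. Read the controls first. The positive control must show a band near 300 bp, and the water lane must have no such band.

6. With those controls in order, record the tree as positive if its lane contains the band, and as not detected if it does not. Store the remaining eluate at −20 °C and proceed to the next tree.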